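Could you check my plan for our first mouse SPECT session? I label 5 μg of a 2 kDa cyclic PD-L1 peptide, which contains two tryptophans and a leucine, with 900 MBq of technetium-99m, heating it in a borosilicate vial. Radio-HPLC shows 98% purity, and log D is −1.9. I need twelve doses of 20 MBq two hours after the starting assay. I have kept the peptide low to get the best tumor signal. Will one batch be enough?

Probably not as written. Untreated glass can keep over 80% of such a peptide at this mass. Its hydrophobic residues can stick despite the negative log D, and HPLC sees only what remains dissolved. Estimates from generic glass binding capacities can understate the loss twofold or more.

Usable activity equals starting activity × recovery × purity × decay factor. Budget on less than 900 × 0.20 × 0.98 × 0.79, or about 140 MBq, against the 240 MBq you need. I would proceed as follows.

1. Move the reaction into silanized glass.

2. Label 5, 15 and 30 μg with your intended volume and heating, including an untreated vial for comparison. Assay each withdrawn solution and emptied vial. Recovery is the decay-corrected withdrawn activity divided by the starting activity.

3. Calculate molar activity in GBq/μmol as MBq divided by nmol, where nmol = 1000 × μg / molecular weight. For you, 15 μg is 7.5 nmol and gives 120 GBq/μmol, a sensible first candidate.

4. Compare biodistribution at several molar activities before deciding to remove unlabeled peptide, and record the mass each mouse receives. The least peptide need not give the best signal. Some carrier probably occupies sites outside the tumor, while an excess competes within it, so either extreme can cost about half the uptake.

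5. Select a mass that recovers reproducibly within the useful range, and confirm it at 900 MBq. Your session requires at least 35% recovery, plus a margin for syringe losses.

The evidence for the size of the loss is thin, and the benefits of silanization and carrier have not been quantified, so book the mice on your own recovery figures. The best molar activity also needs establishing in your model. If your present vial turns out to release nearly everything, keep it.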